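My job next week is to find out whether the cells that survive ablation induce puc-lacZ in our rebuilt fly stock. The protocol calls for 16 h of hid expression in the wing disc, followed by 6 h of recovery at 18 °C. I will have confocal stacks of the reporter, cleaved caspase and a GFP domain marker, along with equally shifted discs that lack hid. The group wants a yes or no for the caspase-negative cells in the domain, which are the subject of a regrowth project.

Does the length of this pulse affect my answer? It would if I had to say whether dying cells activate JNK. Given 6 h of recovery, they show the reporter after a 6 h pulse but have little of it after a 16 h pulse. A negative claim about them would need the shorter schedule alongside. I would also be in trouble dissecting immediately after a short pulse, before the reporter has risen.

But I am scoring survivors, and recovery is already in the protocol. Survivors turn on puc-lacZ after either pulse length. Whatever lowers the signal in dying cells, it doesn't change this readout, so an extra schedule would add nothing to the decision.

I'll use GFP to outline the domain, pick out the caspase-negative cells, and compare their reporter with the same region in the discs without hid. I'll state the result for survivors at this time point, without attributing it to signals from their neighbors, because they were exposed to Hid too. The 16 h protocol goes ahead as written.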